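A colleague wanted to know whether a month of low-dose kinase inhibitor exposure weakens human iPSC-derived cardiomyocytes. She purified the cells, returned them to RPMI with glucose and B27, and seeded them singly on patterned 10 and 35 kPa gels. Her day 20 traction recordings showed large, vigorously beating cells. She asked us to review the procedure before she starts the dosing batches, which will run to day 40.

The feeding needs to change. Glucose gives an impressive day 20 baseline, but those cells tend to weaken and die earlier, particularly on stiff gels. Failing vehicle controls could then obscure the drug's effect.

She should purify from about day 12 in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mm sodium DL-lactate (millimolar), then keep using it through day 40. The cells need no glucose recovery. At replating, around day 17, she should include 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours, then feed every two days.

She can revisit saved positions on days 20, 30 and 40, confirming that each cell follows 1 Hz pacing. Each force should be divided by that cell's baseline, with geometric means reported beside retention, since losing weak cells can resemble improvement. Soft gels need roughly threefold excess cells, and stiff gels need more.

Results differ between laboratories, so she should first run untreated cells in both media to day 40 at both stiffnesses. That will also set her stiff-gel numbers.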